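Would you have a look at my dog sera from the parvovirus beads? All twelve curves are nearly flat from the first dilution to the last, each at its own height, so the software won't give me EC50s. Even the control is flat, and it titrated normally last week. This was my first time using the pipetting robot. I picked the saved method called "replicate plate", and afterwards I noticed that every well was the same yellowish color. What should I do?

Most likely the robot never made a dilution series. A "replicate plate" method usually copies or dispenses the same liquid across wells, which would explain the uniform serum color and flat control. Each dog then sits at its own height because you measured one concentration repeatedly.

1. Check the run log for well-to-well transfers with mixing. If those happened, check that the wells held diluent.
2. Repeat from the original sera with a serial dilution method, using last week's range, or eight threefold steps from 1:100 (50 µL into 100 µL, mixing each time).
3. Test it first with dye, which should fade stepwise.
4. Include a hand-diluted control. If that is flat too, check the beads and detection reagent.

This plate can't give EC50s, so dilute by hand if you need results soon.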